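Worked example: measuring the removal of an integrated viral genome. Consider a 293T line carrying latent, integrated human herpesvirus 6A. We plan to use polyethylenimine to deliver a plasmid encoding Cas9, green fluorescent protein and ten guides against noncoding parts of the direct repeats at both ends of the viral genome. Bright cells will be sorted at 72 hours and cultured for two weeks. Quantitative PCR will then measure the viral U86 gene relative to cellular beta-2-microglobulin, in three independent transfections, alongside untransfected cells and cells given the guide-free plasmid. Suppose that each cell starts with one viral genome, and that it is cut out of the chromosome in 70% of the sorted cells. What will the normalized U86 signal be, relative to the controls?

Let's imagine that our controls look fine but U86 misreports excision. Working backwards, we see that PCR counts U86 wherever it sits, and neither control tells us what happens to the fragment after cutting. If every excised genome survived and kept pace with the cells, we would read 1.0 despite successful removal from the chromosome.

How likely is that? At 72 hours, much of the released DNA could still be present. But we wait two more weeks, roughly ten to fourteen doublings, which dilutes a nonreplicating fragment at least a thousandfold even without degradation. It has no centromere, and 293T cells are poor hosts for productive HHV-6A replication. Their large T antigen replicates DNA carrying an SV40 origin, which this genome lacks. Reintegration is possible, but about one excised genome in seven would have to return to lift our reading from 0.3 to 0.4, and we would expect it to be rarer than that.

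So we are left counting the 30% of cells that kept their genome, while beta-2-microglobulin counts all the cells. With similar growth in both groups, we expect a normalized U86 signal of about 0.30 relative to either control, a 70% reduction or roughly 1.7 extra cycles.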